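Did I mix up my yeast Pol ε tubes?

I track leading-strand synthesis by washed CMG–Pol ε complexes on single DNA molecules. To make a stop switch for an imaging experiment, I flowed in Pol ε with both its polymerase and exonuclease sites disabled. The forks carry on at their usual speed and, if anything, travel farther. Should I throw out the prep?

Keep it for now. Your switch requires the mutant to evict the working enzyme, but it may instead bind the helicase and make the fork more durable. Confirm that the prep cannot extend a primer, then compare buffer, wild type and mutant, using equal protein concentrations. If both proteins extend uninterrupted runs equally, suspect stabilization that needs no catalysis. If mutant runs are shorter than wild-type runs, suspect exchange. Only a drop below the buffer control points to eviction, because filling a vacancy cannot shorten a run that has already ended. Stabilization is just a hypothesis for CMG here, so test whether the mutant prolongs unwinding without active polymerase.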